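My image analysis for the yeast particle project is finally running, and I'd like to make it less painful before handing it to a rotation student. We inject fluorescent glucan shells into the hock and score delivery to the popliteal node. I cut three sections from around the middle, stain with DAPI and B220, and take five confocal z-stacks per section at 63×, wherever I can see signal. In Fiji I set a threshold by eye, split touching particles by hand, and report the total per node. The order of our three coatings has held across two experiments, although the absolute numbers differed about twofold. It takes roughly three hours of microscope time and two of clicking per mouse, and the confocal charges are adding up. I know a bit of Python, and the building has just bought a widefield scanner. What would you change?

Change the sampling first, because imaging wherever you see signal biases counts and can compress differences between coatings.

- Scan whole sections, including their margins, on the widefield at 20× with fixed exposures, which should suit shells of 2 to 4 µm. Take five or six evenly spaced through the node, from a random start.
- Automate in QuPath or Python with background subtraction, watershed splitting and one threshold rule checked against uninjected nodes. For inseparable clumps, divide integrated intensity by the single-particle median.
- Add CD3 and count separately in surrounding tissue, capsule or sinuses, B220 follicles and T cell zones. Shells can lodge at the edge without entering, so totals could rank coatings differently from entry.
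- Report particles per mm² by compartment and the fraction within lymphoid tissue, with one value of each per mouse. Image each coating's stock too, since brightness differences can mimic delivery.

Before handover, rescan existing slides and compare with blinded hand counts, keeping confocal for questions about internalization. Your consistent ranking is encouraging, and twofold shifts between experiments are ordinary.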